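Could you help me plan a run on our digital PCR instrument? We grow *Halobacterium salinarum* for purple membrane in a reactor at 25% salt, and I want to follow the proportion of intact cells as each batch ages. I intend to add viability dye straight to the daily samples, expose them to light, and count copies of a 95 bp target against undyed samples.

Counting partitions will still overstate survival, because salt impairs propidium monoazide and the S-layer apparently impedes it. Make two changes together, since either alone leaves substantial dead-cell signal. First, form spheroplasts before dyeing, using 5 mM EDTA for 10 minutes in 2 M NaCl, 25 mM KCl and 15% sucrose. The sugar supports living cells at this salinity. Second, lengthen your target to around 580 bp. Divide dyed by undyed copy concentrations and normalize to a live control. Validate your strain and platform with known live/killed mixtures, as neither is guaranteed.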